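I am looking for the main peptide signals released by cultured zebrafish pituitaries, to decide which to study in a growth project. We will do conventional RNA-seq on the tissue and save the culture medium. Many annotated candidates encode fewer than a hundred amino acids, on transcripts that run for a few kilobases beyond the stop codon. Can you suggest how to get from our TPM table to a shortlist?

Those kilobases beyond the stop codon catch my eye. They make up most of each transcript, so their coverage largely determines its TPM. That is harmless when depth is uniform. But in two ant venom genes the 3′ untranslated region is covered far more deeply than the coding part, giving high ranks with little detectable peptide. Similar read imbalances occur in mice. For zebrafish, you need to check.

Examine each front-runner's alignments and gene model. Take the ratio of average 3′ untranslated depth to average coding depth, then do likewise for abundant transcripts with matching total and untranslated lengths in the same library. Retain TPM for uniform genes. If the reference transcripts lean equally, sort out library bias first.

Where a candidate alone leans heavily and mapping is sound, try reordering the whole set by bases aligned within the coding region divided by its length. Whether that better reflects secretion is untested, so show both orders. Analyze the medium by mass spectrometry for those that move, adding a calibrated, targeted assay before rejecting an important one. Let those measurements decide the contested places.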